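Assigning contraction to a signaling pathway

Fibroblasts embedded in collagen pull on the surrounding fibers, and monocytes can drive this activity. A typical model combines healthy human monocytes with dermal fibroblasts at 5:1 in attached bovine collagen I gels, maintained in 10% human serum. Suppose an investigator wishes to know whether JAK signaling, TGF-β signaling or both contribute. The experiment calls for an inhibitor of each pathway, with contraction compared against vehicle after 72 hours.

The answer depends on when each inhibitor is added. Tofacitinib, a JAK inhibitor, strongly suppresses contraction at 1 µM when introduced at 24 hours, yet gels given that dose at the outset still contract strongly. The TGF-β receptor inhibitor SB-505124, at 5 µM, behaves in the opposite way, reducing contraction when given at the outset but not a day later. The customary single addition at setup therefore detects TGF-β and misses JAK.

TGF-β may initiate the process, with JAK acting afterward, but this is conjecture and would not by itself explain the failure of early tofacitinib.

For each inhibitor, prepare separate gels for addition at 0 and at 24 hours, each with a vehicle control. Measure contraction and viability at 72 hours. Accept a negative tofacitinib result only after confirming that phospho-STAT3 was suppressed.

For routine work in this model, give SB-505124 immediately and tofacitinib at 24 hours, and exclude no pathway until both times have been tested.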